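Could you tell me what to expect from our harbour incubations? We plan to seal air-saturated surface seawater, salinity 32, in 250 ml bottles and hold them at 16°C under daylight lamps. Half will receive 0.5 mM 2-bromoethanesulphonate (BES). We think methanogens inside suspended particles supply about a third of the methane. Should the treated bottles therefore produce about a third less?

Your forecast assumes that the inhibitor changes just one of the processes feeding your measurement. Whenever it touches another, the difference between treatments contains both effects, and both get booked to the named target.

Vascular biologists meet this with DAPT, which blocks Notch signalling but can also, for unknown reasons, reduce the calcium entry that sets off their response. Notch then looks more important than it is.

Your error could run the other way. In oxygenated, illuminated lake water, BES sometimes raises methane production many-fold, even without detectable methanogen activity. Photosynthetic bacteria may be responsible. I can only suspect the same of seawater, but your bottles also contain a mixed community with light and oxygen. The rate could fall, hold steady or rise. A steady rate could mean that BES stopped your methanogens while another source made up the loss, and you would abandon a correct idea.

So give the idea a separate test. Measure genes and transcripts of the methanogen marker mcrA at the start and end, especially in untreated bottles, and establish your detection limits. Run both treatments in light and darkness, sacrifice triplicates several times during the first day, and compare slopes with a two-sided test. A rise under BES would show that stimulation occurs in your harbour too. A fall together with mcrA expression would support some methanogen contribution, though it would not establish your one third.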